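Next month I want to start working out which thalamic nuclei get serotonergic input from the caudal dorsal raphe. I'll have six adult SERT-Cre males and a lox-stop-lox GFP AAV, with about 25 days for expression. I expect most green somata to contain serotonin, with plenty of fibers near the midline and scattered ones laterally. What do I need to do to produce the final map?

My evidence for specificity would all sit in the raphe, while my claim concerns axons in the thalamus. This vector can express without Cre, and a few unintended neurons could supply those lateral fibers. After such injections, roughly 1–10% of green axons in the medial forebrain bundle can lack serotonergic staining, probably partly from leak. I can't borrow that figure for a thalamic nucleus, so I need to examine each one.

I'll incubate sections in chicken anti-GFP (1:1,000) and goat anti-SERT (1:5,000) for 48 hours at 4°C, then take 63×/1.4 confocal stacks at one Airy unit. SERT must accompany a fiber through successive planes, and neighboring serotonin axons must stain at that depth. Anything with GFP alone goes down as unconfirmed.

I'll also give several Cre-negative littermates matched injections, with beads for placement, to see whether leak produces axons reaching the thalamus. A nucleus goes on my map only when I've confirmed its own green axons.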